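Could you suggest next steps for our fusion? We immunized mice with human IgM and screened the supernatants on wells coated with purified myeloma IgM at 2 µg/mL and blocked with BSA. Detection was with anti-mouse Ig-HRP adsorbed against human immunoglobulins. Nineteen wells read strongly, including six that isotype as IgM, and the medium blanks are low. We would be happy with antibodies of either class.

Take all nineteen forward. IgM hits deserve special suspicion when the antigen is held by polyclonal anti-human IgM, because that serum can also grab mouse IgM, even after adsorption on mouse Ig. Anti-mouse Ig then gives color whether or not the antibody recognizes anything. Your antigen sits directly on the plastic, so there is no capture serum to do this. A parallel protein G screen is unnecessary, and it would miss six candidates that you want.

1. Expand the wells and freeze a vial of each.
2. Repeat the ELISA with fresh supernatant, including the customary BSA-only wells to remove sticky antibodies.
3. Test against a second purified human IgM and against human IgG. This separates likely μ-chain binders from those recognizing light chains or the myeloma protein's idiotype.
4. Subclone the specific wells by limiting dilution and rescreen with your present conjugate.
5. Check the resulting clones in your intended application, for example by staining IgM-positive and IgM-negative cells.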